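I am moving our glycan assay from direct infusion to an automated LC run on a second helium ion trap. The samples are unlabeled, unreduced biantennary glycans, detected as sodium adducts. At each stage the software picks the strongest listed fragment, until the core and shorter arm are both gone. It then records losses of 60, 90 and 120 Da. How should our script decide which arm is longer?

Have the script log which cleavage came last, because your software may take either route. A longer 6-arm gives 60:90:120 losses near 5:3.5:1 when the core goes last, but near 4:6:1 when the 3-arm does. A tallest-peak rule would therefore give one compound two identities. Call a longer 3-arm only when the 90 Da loss exceeds both others at least fivefold. Schedule another injection that forces the opposite order, and confirm that 6-arm calls switch patterns. These ratios have had little testing across instruments, so check a known glycan first.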